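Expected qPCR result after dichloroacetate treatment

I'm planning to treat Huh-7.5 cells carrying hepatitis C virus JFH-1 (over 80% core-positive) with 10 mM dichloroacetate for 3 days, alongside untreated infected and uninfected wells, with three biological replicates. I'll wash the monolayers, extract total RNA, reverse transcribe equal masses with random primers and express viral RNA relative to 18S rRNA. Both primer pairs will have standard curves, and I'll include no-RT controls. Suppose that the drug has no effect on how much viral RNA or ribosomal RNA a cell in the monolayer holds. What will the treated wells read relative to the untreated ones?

Let's start with what goes into the tube. A cell holds roughly 10 to 20 pg of RNA, mostly ribosomal, which means a few million copies of 18S. An infected cell holds perhaps hundreds to thousands of viral genomes. Viral RNA is therefore a tiny share of the mass, and equal RNA inputs represent about equal numbers of cells.

We might worry that three days in 10 mM dichloroacetate slows growth or kills cells, mimicking an antiviral effect. Suppose we ended up with half as many cells. We would recover half the viral RNA and half the 18S, leaving the ratio untouched. Dead, detached cells and free virions mostly leave with the wash. To move the ratio, toxicity would have to change the RNA content of the remaining cells, which we have supposed it doesn't. Even a modest change in other RNAs would alter both targets' share of the input equally.

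Next we can ask whether anything saturates. With 18S roughly a thousand to ten thousand times more abundant than viral RNA, it will cross threshold about 10 to 13 cycles earlier, possibly early enough to upset baseline subtraction. That is handled by diluting the cDNA into the range of the standard curve. Equal RNA inputs of nearly identical composition also mean that any limitation in reverse transcription should affect both groups alike.

So we expect the treated wells to read about 1.0 relative to untreated infected wells, or a ΔΔCt near zero, with ordinary scatter of a few tenths of a cycle. Uninfected wells should show no specific viral signal. The treated wells may yield less total RNA, but their normalised viral RNA will be unchanged.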